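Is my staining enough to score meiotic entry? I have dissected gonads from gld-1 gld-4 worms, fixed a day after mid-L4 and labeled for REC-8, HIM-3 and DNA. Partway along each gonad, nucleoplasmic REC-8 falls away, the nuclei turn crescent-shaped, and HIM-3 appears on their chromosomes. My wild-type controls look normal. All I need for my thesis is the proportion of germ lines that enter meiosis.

Yes, score the slides you have. An extra marker such as phospho-SUN-1 is needed when REC-8 and nuclear shape indicate entry but HIM-3 is missing, as happens in gld-1 gls-1. In your gonads, HIM-3 appears just where the other two readouts change, so it is doing its job.

Count each germ line with that boundary as positive, divide by the total scored, and name the three stains in your methods. Describe the outcome as meiotic entry, since it does not show that the cells finish meiosis.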